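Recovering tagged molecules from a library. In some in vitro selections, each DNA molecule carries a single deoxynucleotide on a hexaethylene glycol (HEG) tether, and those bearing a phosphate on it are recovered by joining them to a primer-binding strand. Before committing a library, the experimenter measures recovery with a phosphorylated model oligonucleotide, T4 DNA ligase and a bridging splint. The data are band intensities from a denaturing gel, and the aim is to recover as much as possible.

Joined product appears only when the tethered nucleotide can pair beside the acceptor, so yield depends heavily on the unpaired splint bases opposite the tether. Adenines seem a natural filler because they stack like a helix, but that stiffness can hold the junction out of reach. Thymidines can loop out. This explanation rests on yields and geometry rather than solved structures.

1. Estimate the tether's typical span as 0.79 times its extended phosphate-to-phosphate length. For HEG, 24.5 Å gives about 19 Å.

2. Match the spacer to it. For n stacked bases, set m = n + 1 and calculate the span in ångströms as d = √[(3.3m)² + (20 sin(17.3° × m))²]. Two bases give 18.6 Å and suit HEG, while six give about 29 Å. Treat the match as a guide.

3. Use thymidines, particularly in an overlong spacer. At six bases, expect tens of times more product than with adenines, a gap that overnight incubation will not close. Even thymidines work poorly at eight. Adenine has the advantage only in a one-base spacer.

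4. Combine 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor at 20°C. Keep ATP at or below 33 µM, since more strands the adenylated intermediate.

5. Run a time course and quantify substrate, product and adenylate, which migrates about one nucleotide above substrate. If adenylate accumulates, lower the ATP, check pairing or incubate longer. If substrate mostly remains unreacted, revisit the spacer.

6. Include a mismatched splint, which should usually give roughly 100-fold less product. Calibrate each tethered base separately, because dA and dT can join much more slowly than dC and dG, and dT can also join efficiently opposite G.

These guidelines rest on one ligase, one tether and one short junction. For another tether, calculate the matching spacer and test neighboring lengths. They do not apply to ordinary nicked duplexes.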